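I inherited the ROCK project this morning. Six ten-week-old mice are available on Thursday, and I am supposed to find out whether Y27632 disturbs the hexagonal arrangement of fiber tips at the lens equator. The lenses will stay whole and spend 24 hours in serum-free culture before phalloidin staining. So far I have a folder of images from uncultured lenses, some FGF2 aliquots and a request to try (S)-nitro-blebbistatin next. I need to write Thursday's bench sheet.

I should put 1 ng/mL FGF2 in every well, which means 20 µL of a 1 µg/mL stock in 20 mL of supplemented M199. My instinct was to copy the 100 ng/mL from explant protocols, but those push epithelium to differentiate, and I only need to maintain existing tissue. Tips already pack more tightly and lose more protrusions at 5–25 ng/mL. That could conceal the very disorder I am looking for. I cannot simply skip FGF2, either, because the hexagons would deform without any drug.

Familiar inhibitor doses deserve the same suspicion. I will pilot Y27632 at 50 µM, well under the 100 µM that makes fibers abnormal. Nitro-blebbistatin leaves less room, with 40 µM usable and 50 µM too much. Controls get equal solvent.

How will I know our aliquots behave? The evidence behind these numbers is slim, so I will set vehicle images beside the uncultured ones, using the fulcrum as my landmark. Spikes among the youngest hexagons would point to insufficient FGF2. Squashed tips without posterior lamellipodia would point to excess. In either case, I will run 0, 0.5, 1 and 5 ng/mL and take the nearest match before judging ROCK's role.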